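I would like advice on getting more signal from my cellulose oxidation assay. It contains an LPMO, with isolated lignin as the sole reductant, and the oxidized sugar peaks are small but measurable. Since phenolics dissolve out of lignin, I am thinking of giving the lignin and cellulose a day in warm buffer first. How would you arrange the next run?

I would put the enzyme in as soon as the lignin is wet. Although those phenolics probably deliver the electrons, your extra day may shrink the peaks, even with all the liquid retained. Keep the powder dry until you can combine it with cellulose, buffer and LPMO at once.

The effect is sparsely documented and inconsistent across labs, so include replicates of your proposed soak. Give every tube the same time with enzyme, subtract blanks, and divide soaked by fresh oxidized peak area. Drop the soak if that falls clearly below one.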